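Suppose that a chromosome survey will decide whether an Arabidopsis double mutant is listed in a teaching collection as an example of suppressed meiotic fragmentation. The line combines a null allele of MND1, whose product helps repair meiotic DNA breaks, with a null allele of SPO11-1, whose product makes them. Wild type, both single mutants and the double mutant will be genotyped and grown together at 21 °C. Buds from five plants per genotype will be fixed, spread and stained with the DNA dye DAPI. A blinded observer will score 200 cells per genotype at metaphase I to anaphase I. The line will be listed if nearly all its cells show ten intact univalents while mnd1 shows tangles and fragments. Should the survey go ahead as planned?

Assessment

The comparison rests on the order in which the two proteins act. SPO11-1 is needed to make meiotic breaks, and without MND1 those breaks are not properly repaired, so chromosomes tangle and fragment. Removing the breaks should remove that damage along with the crossovers that hold homologues together. Arabidopsis has five chromosome pairs, so ten intact univalents is the right expectation for your double mutant.

One possible risk is that SPO11-2 could keep making breaks and leave some fragmentation. However, the two SPO11 proteins are both required for normal break formation and cannot substitute for each other. Your allele is also a null, so leaky activity is not a serious concern, and the spo11-1 single mutant will show the background under the same conditions.

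Another is that univalents segregating at random could be mistaken for fragments. They can split unevenly at anaphase I, but six on one side and four on the other still total ten whole chromosomes. Broken chromosomes give extra pieces of uneven size, often with bridges. DAPI spreads resolve that difference well at these stages, and your blinded observer will have both single mutants in the set. Mistaken identity is similarly covered, because although the double mutant should look just like spo11-1, genotyping establishes that it also lacks MND1, while the mnd1 plants show that there is a defect to suppress.

That leaves sampling. If none of 200 independent cells showed fragments, the upper 95% limit on their frequency would be about three in 200, or 1.5%. Cells from one plant are not fully independent, so the true limit is somewhat looser, but five plants per genotype are ample to distinguish damage in most cells from damage in almost none. The poor fertility of these mutants does not prevent sampling, since they still make buds with meiotic cells.

I am confident that the survey can answer your question and that the listing criterion is sound. Go ahead as planned.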